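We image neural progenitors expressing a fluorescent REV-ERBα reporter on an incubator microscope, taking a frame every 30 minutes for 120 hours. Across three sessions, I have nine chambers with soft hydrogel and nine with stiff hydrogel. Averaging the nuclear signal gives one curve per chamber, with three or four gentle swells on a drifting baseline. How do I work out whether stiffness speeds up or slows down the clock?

Treat the chamber as your replicate, and make the answer survive five definitions of period. With so few gentle cycles, a swell that broadens can advance its rising edge and delay its falling edge. One edge then suggests a faster clock and the other a slower one. Both can be significant if the chambers share the distortion, whatever instrument recorded them.

First, remove the drift by subtracting a centered 24-hour running mean, apply three-hour smoothing, and use hours 24 to 96 throughout. Next, fit an exponentially damped cosine to each curve. Also measure the mean time from peak to peak, trough to trough, rising mean-crossing to the next, and falling mean-crossing to the next.

Calculate stiff minus soft for each measure without pooling them. Use 10,000 label permutations within sessions, with Bonferroni correction, and show all five results.

Matching signs let you state a direction and range. An effect in just one measure is provisional. Significant effects in both directions leave the question open. None of these measures is established as best, so pursue a conflict with longer movies or another reporter.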